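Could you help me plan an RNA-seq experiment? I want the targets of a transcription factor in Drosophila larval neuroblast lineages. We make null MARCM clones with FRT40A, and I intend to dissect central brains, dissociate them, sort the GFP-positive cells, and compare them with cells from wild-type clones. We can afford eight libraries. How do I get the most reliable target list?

Four independent libraries per genotype is reasonable, but first secure what goes into them. Some central brain neuroblasts stop expressing tub-GAL80 without recombining, and their descendants inherit that state. A GFP gate collects these heterozygous cells along with your mutants. If they supply a fifth of the RNA, a target that is completely off in mutants will seem to fall only about fivefold, and modest changes may be missed.

1. Put a GAL4-independent red marker on the GAL80 arm, distal to FRT40A. Confirm by imaging that you can distinguish clones that have lost it.
2. Before sorting, divide the neuroblast clones per lobe in siblings given no heat shock by the number in shocked animals, counting empty lobes too. This approximates the false share of clones, which varies widely among insertions.
3. Collect green, red-negative cells for both genotypes, using the same insertion and rearing conditions. Record the proportion rejected.

Low GAL80 read counts will not demonstrate purity, because silenced cells lack that RNA too. A second UAS reporter would likewise label both populations.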